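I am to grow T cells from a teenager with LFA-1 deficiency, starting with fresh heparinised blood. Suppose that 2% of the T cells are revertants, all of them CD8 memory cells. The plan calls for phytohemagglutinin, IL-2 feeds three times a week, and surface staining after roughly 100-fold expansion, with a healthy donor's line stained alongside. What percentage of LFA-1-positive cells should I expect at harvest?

The obvious worry is a failed stain, but the donor line would expose that.

What needs more thought is that a proportion will be read after many rounds of growth. A minority keeps its share only if it multiplies as fast as everything around it. If it stands still, each doubling of the others roughly halves that share, even if none of it dies.

My minority is the revertants. I would like to think that a repaired gene gives them an edge, but neither the repair nor their survival in blood shows that they can still divide. What is known, though from few patients, is that these memory revertants fail to proliferate with phytohemagglutinin or CD3/CD28, while deficient T cells respond normally. Long expansion in the body may have left them terminally differentiated, but that is unproven.

If they merely survive, 2 revertants and 98 deficient cells become 2 and 9,800. That is about 0.02%, and death would lower it further. Someone seeing only the line could decide that the patient has no reversion.

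So I expect virtually no positive cells at harvest. I'll measure mosaicism on the day of the draw, within naive and memory subsets, and sort uncultured positive and negative cells straight into DNA extraction. Any revertant assays will also use uncultured cells, since purifying them can't be expected to make them grow. I'll collect enough events from the finished line to tell rare positives from background and, if it is negative, label it as deficient material from a mosaic patient.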